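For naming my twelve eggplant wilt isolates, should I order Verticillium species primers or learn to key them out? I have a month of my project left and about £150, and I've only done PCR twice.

Order the universal primers ITS1/ITS4 and sequence all twelve, provided your lab has a cycler, gel kit and someone to watch your first run. Separating species by morphology takes experience. V. dahliae is much the likeliest, but its Df/Dr primers can give the same band from Gibellulopsis nigrescens, a lookalike with overlapping hosts.

Expect roughly £15 to £25 for primers, £50 to £80 for master mix and £60 for twelve single reads. That's tight, so get a quote including cleanup and borrow mix if possible.

Use 1 µl of DNA in 25 µl, a water blank and a borrowed known positive. Try three isolates before doing all twelve. If a crude prep fails, dilute it tenfold. Send products by week two to allow repeats.

Subculture everything onto PDA today and keep it dark at 22 to 25°C. Over two weeks, look for whorled phialides and black microsclerotia, and photograph them as supporting evidence. Yellow pigment, dark resting mycelium or chlamydospores alone suggest another species, while banana-shaped spores point to Fusarium.

Build a tree with authenticated Verticillium and G. nigrescens sequences, since top database hits can mislead. One V. longisporum lineage shares V. dahliae's ITS. It's unlikely on eggplant, but exclude it with A1f/A1r primers if money allows, or state that limit. Should PCR or sequencing prove unworkable, key them from your plates and report the names as provisional.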